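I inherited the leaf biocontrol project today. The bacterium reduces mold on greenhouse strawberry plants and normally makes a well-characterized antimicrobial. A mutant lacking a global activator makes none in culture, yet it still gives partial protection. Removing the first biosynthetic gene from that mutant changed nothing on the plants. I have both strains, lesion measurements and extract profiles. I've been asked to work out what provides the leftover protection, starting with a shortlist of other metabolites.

Neither mutation removes the enzymes that finish the antimicrobial. Losing the activator might silence the first step while leaving useful activity further along. If the leaf or its residents supply an intermediate, both strains could make the product on plants and none in culture. They would protect equally in every repeat, so I can't cross this compound off yet.

I'll start by tracing the pathway for stable intermediates that could get into the cell. Then comes the essential construct, an in-frame deletion downstream of them. It has to go into the activator mutant, because that is the protection I'm explaining. I'll compare it with both existing strains on ordinary greenhouse plants carrying their usual microbes.

Alongside that, I'll grow the three strains with and without the candidate intermediate, scoring mold inhibition and measuring product by HPLC. I need a solvent control, an intermediate-only control and a dose that inhibits nothing by itself. Should the intermediate prove unknown, I can try wild-type extract diluted below its own activity.

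How will I read it? If protection falls only with the downstream deletion, and feeding rescues both existing strains but not the new one, the product is probably being made from outside precursor. If both biosynthetic deletions turn out to weaken protection, internal synthesis on the leaf is likely. If neither does, the compound is probably dispensable here and the shortlist becomes worthwhile.

Before believing any drop, I'll restore the downstream gene and count bacteria on leaves, in case the construct simply colonizes badly. I'll also analyze leaf washes for intermediate and product. Any donor I use for cross-feeding must be unable to make the antimicrobial itself.

The precedent is slim and comes from roots, so on leaves this is only a hypothesis. Today's update will say that the first gene is unnecessary in this background and that we don't yet know about the metabolite.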